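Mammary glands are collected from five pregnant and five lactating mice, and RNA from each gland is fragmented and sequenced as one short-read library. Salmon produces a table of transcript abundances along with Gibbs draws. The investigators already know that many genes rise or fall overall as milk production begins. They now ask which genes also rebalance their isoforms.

Divide each transcript's counts by its quantification overdispersion, then test with diffSplice in edgeR 4.6 or later.

The reason begins with fragmentation. Many fragments match several isoforms, so apportioning them multiplies the Poisson variance by some factor d. With mean μ and biological dispersion φ, the total variance is about dμ + φμ². Dividing counts by d divides variance by d², leaving (μ/d) + φ(μ/d)², the negative binomial form that edgeR expects.

Accordingly, catchSalmon estimates d from the draws, and `catch$counts / catch$annotation$Overdispersion` goes into a DGEList with gene identifiers. Follow with filterByExpr, normLibSizes, glmQLFit, diffSplice on the lactation coefficient, and topSplice. Comparing log-fold-changes within a gene cancels its overall rise.

The benefit extends to limma and DEXSeq but scarcely to DRIMSeq. Leave counts raw for satuRn, as division degrades its ranking, possibly by distorting the shares it models. Five replicates also leave satuRn with few discoveries, whereas diffSplice makes many more at a controlled error rate.

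Independent evidence is mixed, so test the premise on these glands: after division, ambiguous transcripts should lie along the common dispersion trend.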